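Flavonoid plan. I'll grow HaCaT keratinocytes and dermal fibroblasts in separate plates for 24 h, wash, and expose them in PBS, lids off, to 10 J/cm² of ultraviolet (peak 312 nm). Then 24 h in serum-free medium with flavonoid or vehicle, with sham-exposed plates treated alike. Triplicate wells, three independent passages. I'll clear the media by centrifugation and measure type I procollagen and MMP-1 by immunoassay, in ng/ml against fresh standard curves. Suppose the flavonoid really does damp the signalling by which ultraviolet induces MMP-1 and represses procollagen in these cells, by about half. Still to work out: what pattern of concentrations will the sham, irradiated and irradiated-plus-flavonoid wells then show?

Let's start with what the cells absorb. A lamp peaking at 312 nm delivers largely UVB, which damages DNA directly. To induce MMP-1 in surviving cultures, we would normally use roughly 0.01 to 0.1 J/cm² of broadband UVB, or several tenths with a narrowband lamp. Our 10 J/cm² is a typical UVA dose, and here it is tens to hundreds of times too high. With lids off and only PBS above them, most cells of both types should be dead or dying within the day.

Now we measure ng/ml, which depends on how many cells remain to secrete. Halving a signalling response cannot rescue cells whose transcription is blocked by DNA damage. Lysis may release a little protein, but MMP-1 induction needs new synthesis.

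So we should expect sham wells to show basal MMP-1 and, in fibroblasts, substantial procollagen. Irradiated wells will probably show very low procollagen and MMP-1 at or below sham, with flavonoid wells looking much the same. HaCaT procollagen will be near the floor throughout, since keratinocytes make little. To see the real protection, we should check the lamp's spectrum and output, titrate from about 10 mJ/cm² to a dose that induces MMP-1 with roughly 80% survival, and normalise to viable cells.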